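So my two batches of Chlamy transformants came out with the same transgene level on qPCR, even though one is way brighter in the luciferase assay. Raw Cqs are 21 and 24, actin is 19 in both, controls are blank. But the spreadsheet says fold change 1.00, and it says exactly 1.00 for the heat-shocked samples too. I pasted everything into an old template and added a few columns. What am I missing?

It's almost certainly a spreadsheet error. Your ΔCq values are 2 and 5, so the batch at Cq 21 has about eight times more transcript, assuming efficiency near 100%. If that's the brighter batch, your assays agree.

Exactly 1.00 means the formula is getting a ΔΔCq of zero. These are the causes I'd check, likeliest first:

1. Each sample is being subtracted from itself. This happens when the calibrator reference moves down with the formula. Lock it to the calibrator's mean ΔCq with an absolute reference, such as $D$2.
2. The formulas point to the wrong columns after your paste, perhaps reading actin twice or empty cells. Double-click each formula to see its inputs and repoint them.
3. The results aren't updating. Set calculation to automatic, and check that you haven't pasted over formulas or imported the Cqs as text.

To tell these apart, temporarily change the 24 to 25. If ΔCq becomes 6 but fold change stays at 1.00, the fault is in the calibrator or final step. If ΔCq doesn't move, it's the inputs or recalculation.

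Rebuilding in a blank sheet may be quickest. Subtract actin from transgene Cq, subtract the calibrator's ΔCq, then calculate 2^(-ΔΔCq). With the Cq 24 batch as calibrator, you should get 1 and 8. Before trusting the heat-shock results, check that actin itself stayed steady.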